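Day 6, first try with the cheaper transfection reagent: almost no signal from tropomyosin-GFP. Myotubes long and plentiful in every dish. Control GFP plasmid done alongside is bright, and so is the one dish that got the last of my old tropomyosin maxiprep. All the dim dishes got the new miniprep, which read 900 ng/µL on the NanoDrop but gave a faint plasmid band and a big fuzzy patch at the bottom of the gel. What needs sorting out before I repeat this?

Sort out the miniprep. That fuzzy patch is almost certainly RNA, which absorbs at 260 nm and inflates the NanoDrop reading, so you added far less plasmid than you thought. RNA also competes for the reagent. The bright control and old maxiprep dishes show that the cheaper reagent works.

I'd make a fresh endotoxin-free midi or maxiprep from a single colony. Check that RNase A was added to the resuspension buffer, usually at 100 µg/mL, replace it if old or stored warm, and don't overload the column. To rescue the present prep, treat it with RNase A for 30 minutes at 37°C and then repurify, since digested RNA still absorbs. There may be little plasmid left.

Measure the DNA with a dsDNA dye assay such as Qubit, or against a mass ladder, because a respectable 260/280 ratio won't exclude RNA. Confirm the construct with a diagnostic digest, and sequence it if it came from a new colony.

Then test a well or two alongside control GFP with the same transfection conditions. If clean, verified DNA is still dim, remake it from the original stock. Keep the empty maxiprep tube, as a rinse with 10 µL of water usually recovers enough to transform.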